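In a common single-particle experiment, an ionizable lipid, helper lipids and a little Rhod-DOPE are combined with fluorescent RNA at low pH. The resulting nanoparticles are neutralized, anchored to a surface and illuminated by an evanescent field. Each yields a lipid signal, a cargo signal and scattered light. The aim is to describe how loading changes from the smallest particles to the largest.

Begin by counting fluorophores. A species confined to the surface contributes in proportion to r², while one spread through the interior contributes in proportion to r³. Write cargo intensity as C ∝ r^a and dye intensity as D ∝ r^b. Between two radii, C/D then changes by (r₂/r₁)^(a−b).

Uniform loading gives a = 3. An RNA-free shell of thickness t makes C ∝ (r−t)³, raising the local slope slightly to 3r/(r−t).

The decisive quantity is b. Treating Rhod-DOPE as a shell phospholipid sets b = 2 and predicts that C/D doubles when radius doubles. During assembly, however, the dye is an anion among cationic lipids, and can be trapped just as RNA is. Start from b ≈ 3, which makes C/D nearly independent of size. A labelled PEG-lipid stays at the surface and supplies b ≈ 2.

Measuring these exponents requires a radius that owes nothing to fluorescence. Scattering depends on size and refractive contrast, so vary the medium with 0–30% iodixanol, normalize to known silica beads, and solve for radius and index using the Rayleigh–Gans–Debye model. Exclude failed fits and sizes where scattering ceases to increase.

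Excitation falls with height z as exp(−z/d), where d is the intensity decay length. Hence divide fluorescence by that factor's particle average, and correct scattering for the decay too. Handle empty particles separately, then obtain a and b from log intensity versus log radius.

Eliminating r gives D ∝ C^(b/a). With uniform loading, log D against log C thus has slope 1 for a volume dye and 2/3 for a PEG-lipid control. Prefer this check to a weak decline in D/r³, which radius errors create by themselves.

The expectation rests on MC3 particles of about 70–80 nm radius, and electrostatic trapping remains a hypothesis. Do not extend it untested to other dyes, labels added later or hollow liposomes.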